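The few hundred bases around a transcription start are crowded with proteins. Possibly for that reason, chromatin immunoprecipitation, which captures a factor together with its bound DNA, can overlook sites there. A related capture method tends to leave the same gaps, and direct targets are confidently called indirect.

False positives can be confirmed just as neatly. When a fluorescent reporter includes a remnant of the protein that it tracks, the validating antibody may detect the remnant, guaranteeing overlap however unfaithful the expression. In neither case is the second test free to disagree.

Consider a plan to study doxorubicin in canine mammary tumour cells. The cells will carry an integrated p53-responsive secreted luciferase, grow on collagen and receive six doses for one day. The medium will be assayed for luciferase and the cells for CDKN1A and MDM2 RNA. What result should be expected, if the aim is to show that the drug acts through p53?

Although the samples differ, both signals originate in one process, so a disturbance there reaches both. Nucleosome-covered promoters are the shared step, corresponding to capture in the mapping example. The likely error, as with the antibody, is a false confirmation. Both signals will probably rise, but might do so even if p53 contributes little.

In human lines, doxorubicin and other intercalators that destabilize nucleosomes can activate integrated p53 reporters without p53, probably by releasing poised promoters. At least one also induces endogenous targets independently of p53. Agreement between the assays is therefore insufficient. Findings are mixed among laboratories, and the extension to dog cells needs testing.

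Run both assays in parental cells and pooled p53-knockout clones, verifying protein loss after treatment. Include etoposide, which damages DNA without histone eviction and should activate only the parental reporter. Confirm that knockout readings exceed background, report fold and absolute increases per cell, and treat any surviving induction as a p53-independent component.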